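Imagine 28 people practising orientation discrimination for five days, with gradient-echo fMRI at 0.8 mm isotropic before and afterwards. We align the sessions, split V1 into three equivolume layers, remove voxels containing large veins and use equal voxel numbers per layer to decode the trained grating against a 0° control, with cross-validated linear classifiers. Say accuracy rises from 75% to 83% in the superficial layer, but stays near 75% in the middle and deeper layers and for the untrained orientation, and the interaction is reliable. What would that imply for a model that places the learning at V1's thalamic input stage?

Your model predicts that training improves orientation information where thalamic input mainly arrives, in the middle layer, with the benefit perhaps passed on to other layers. The question is whether your acquisition or processing could turn that into a purely superficial gain.

Gradient-echo imaging is sensitive to veins that carry blood towards the surface, and removing large-vein voxels leaves smaller ones behind. But drainage spreads a signal upwards without erasing it at its source. To explain your result, a middle-layer improvement would have to be invisible locally yet produce eight percentage points downstream. That would need much poorer middle-layer sensitivity, whereas all three layers start near 75%, well clear of floor and ceiling. Drainage could enlarge a superficial effect, but is unlikely to have relocated this one.

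Alignment and layer assignment also do more than their intended jobs. Resampling smooths the data, and 0.8 mm voxels straddle boundaries in cortex only about 2 mm thick. That mixing should mostly make layers more alike. Likewise, vein removal and voxel matching change which tissue you sample, but equal counts prevent a simple numerical advantage for the classifier. A session difference in alignment or signal quality large enough to add eight points should also affect the untrained orientation, which stays flat.

Your result would therefore count against a model that places the learning mainly at V1's thalamic input stage. It favours an orientation-specific change expressed beyond that stage, in superficial circuitry. Report the confidence interval on the middle-layer change to show how large an input effect remains possible, since a small one amplified downstream is not excluded. The pattern fits altered horizontal or recurrent processing, but cannot separate that from feedback, including learned attention, which also reaches the superficial layers.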